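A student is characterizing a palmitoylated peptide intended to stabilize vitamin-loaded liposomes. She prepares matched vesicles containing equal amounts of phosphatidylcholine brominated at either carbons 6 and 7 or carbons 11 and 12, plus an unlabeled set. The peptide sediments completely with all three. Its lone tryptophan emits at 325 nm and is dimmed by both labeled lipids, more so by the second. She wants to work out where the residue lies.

Quenching arises from close encounters, so intensity falls roughly as I = I₀exp(−kc), where I₀ is unquenched intensity, k is a constant and c is quencher density near tryptophan. Thus ln(I₀/I) tracks proximity at equal loading.

Converting proximity into depth requires labels that remain near their nominal positions. That can fail with 16-doxyl-stearic acid, whose polar label probably snorkels to surface residues. Her labels, however, are nonpolar bromines on phospholipids, which lack that tendency. She can compare ln(I₀/I) as usual and place the tryptophan among the chains, nearer carbons 11 and 12.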